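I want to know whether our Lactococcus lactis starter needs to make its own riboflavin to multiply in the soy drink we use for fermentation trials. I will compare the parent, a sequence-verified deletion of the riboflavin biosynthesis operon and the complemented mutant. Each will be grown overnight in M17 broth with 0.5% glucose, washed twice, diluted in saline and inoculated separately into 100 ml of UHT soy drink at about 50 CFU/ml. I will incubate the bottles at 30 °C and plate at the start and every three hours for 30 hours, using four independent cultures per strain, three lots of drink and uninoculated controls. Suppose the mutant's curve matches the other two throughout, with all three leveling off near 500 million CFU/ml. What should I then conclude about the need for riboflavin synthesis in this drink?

Going from 50 to 500 million CFU/ml is a ten millionfold increase, or about 23 doublings. That matters because the mutant will leave M17 stocked with flavins, which washing won't remove. Even a hundredfold surplus inside each cell would cover only six or seven doublings, so stored vitamin can't explain the curve. Dissolved riboflavin from the broth is no better a candidate after two washes and an overall dilution of more than ten millionfold.

Could the drink plausibly supply the rest? The final population amounts to perhaps 0.1 to 0.2 g of dry cells per liter. Allowing around 0.1 mg of flavin per gram, they would need some 10 to 20 micrograms per liter. I would expect even unfortified soy drink to hold several times that, and a fortified one far more. Riboflavin largely survives UHT treatment, and L. lactis has a transporter for it, so uptake is a comfortable explanation.

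A shared plateau alone could hide a slower mutant that caught up after acid or sugar shortage stopped the parent. But I am plating every three hours, and the curves match throughout. A mutant growing just 20% more slowly would be more than four doublings behind as the parent finished, roughly a twentyfold gap that plating would easily show. A cost of a percent or two could escape me, but that would be a small fitness difference and no evidence of a requirement.

Nor is it likely that I'd be counting something else. A verified operon deletion can't simply revert, and a rare suppressor among the 5,000 founding cells would produce a conspicuous delay. Clean uninoculated bottles would exclude organisms from the drink, while four cultures and three lots make a stray contaminant or an unusually rich carton a poor explanation. The complemented strain has no defect to rescue, so its matching curve is just what I'd expect.

I can conclude with confidence that this starter does not need to make its own riboflavin to multiply at its normal rate and to its normal density in these lots at 30 °C. The drink very probably supplies enough usable flavin, and the experiment can go ahead as designed.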